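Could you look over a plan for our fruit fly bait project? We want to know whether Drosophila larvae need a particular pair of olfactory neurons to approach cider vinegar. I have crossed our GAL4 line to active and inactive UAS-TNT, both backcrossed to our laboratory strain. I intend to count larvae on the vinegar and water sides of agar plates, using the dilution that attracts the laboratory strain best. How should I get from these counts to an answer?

Add two crosses before settling on that dilution: each TNT line to your laboratory strain, with no driver. The active strain can weaken attraction by itself, even after backcrossing and at the best wild-type dose. Your present comparison would blame that loss on the neurons. The evidence comes from one odorant and assay, so vinegar needs its own check.

Run both driverless groups and driver with inactive TNT across several dilutions. Fix the lowest concentration that attracts all three strongly and similarly before you test silenced larvae.

Then run all four genotypes together, with about 20 plates of 50 larvae each. Score each plate as (vinegar − water)/(vinegar + water), and fit a two-way ANOVA on driver presence and TNT form. In post-hoc tests, silenced larvae must fall below both driver with inactive TNT and active TNT alone. Report the active-minus-inactive difference with the driver, less that difference without it, with a confidence interval.

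If active TNT alone is equally impaired, you have not shown that the pair is needed. Any conclusion covers only the dilution tested.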